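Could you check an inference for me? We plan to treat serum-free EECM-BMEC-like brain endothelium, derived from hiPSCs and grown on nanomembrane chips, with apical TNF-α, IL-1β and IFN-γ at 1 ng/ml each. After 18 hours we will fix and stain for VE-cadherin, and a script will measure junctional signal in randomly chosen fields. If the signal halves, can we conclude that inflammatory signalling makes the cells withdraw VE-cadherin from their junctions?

Many reviewers would ask about biased scoring, but your script and random fields take care of that. I am more troubled that your evidence would be the disappearance of something after a long, strong treatment. Injury accumulates during such treatments, and dead or absent cells produce disappearances too. People studying nerve regrowth meet this with a fragment that displaces the scaffold protein AKAP9. Over days it reduces neuronal survival, and because dying neurons grow no axons, regrowth looks more specifically blocked than it is.

Your cocktail is the counterpart of their fragment, and your missing junctions are their missing axons. Each cell that detaches takes its VE-cadherin along, so you would overestimate withdrawal and could not draw that conclusion.

Although 1 ng/ml is ordinary for other endothelia, yours loses cells overnight at just 50 to 100 pg/ml of each cytokine. Even 25 pg/ml disrupts most barriers, and about 10 pg/ml suffices for activation. The reason has not been established.

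Run 0, 1, 10, 25, 50 and 100 pg/ml in your own medium for 18 hours. Look over every membrane from edge to edge while the cells are alive, then count nuclei and stain for ICAM-1. Interpret a fall in VE-cadherin only at a dose where the layer is both activated and complete.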